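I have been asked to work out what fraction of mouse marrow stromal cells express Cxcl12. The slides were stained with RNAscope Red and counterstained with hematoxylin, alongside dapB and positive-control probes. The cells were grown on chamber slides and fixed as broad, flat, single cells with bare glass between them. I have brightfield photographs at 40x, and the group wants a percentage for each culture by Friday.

The natural first move is to count red dots in the brightfield photographs, so I should consider whether anything could hide them. That happens in marrow sections, where small cells have little cytoplasm and their dark nuclei are packed together. Strong expressers remain obvious there while weaker ones look empty. With such material I would also image the fluorescent red product through a TRITC/Cy3 filter before calling any cell negative.

My cells came from marrow, but they are spread flat and lie apart. Each has a wide expanse of pale cytoplasm with no neighboring nuclei over it, so the dots are in plain view. Brightfield scoring is appropriate.

I will first confirm that the positive control shows preserved RNA. Then I will set a dots-per-cell cutoff that fewer than 1% of dapB cells reach, outline the cells, and apply that cutoff to every culture. Percent positive is 100 times the number of passing cells divided by the number scored. I will report dots per cell separately, using the photographs I already have.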